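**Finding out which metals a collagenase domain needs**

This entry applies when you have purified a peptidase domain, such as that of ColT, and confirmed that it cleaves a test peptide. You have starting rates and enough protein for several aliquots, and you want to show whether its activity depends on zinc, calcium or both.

1. Strip overnight at 4 °C with 10 mM EDTA, beside a mock. Avoid 1,10-phenanthroline for ColT, because neither metal nor both will reverse its effect.
2. Desalt, since leftover chelator captures added metal.
3. Add nothing, 10 µM ZnCl₂, 10 mM CaCl₂, or both, because rescue takes the pair.
4. Assay against mock enzyme given both metals. Expect a few-fold rescue, since considerable activity survives stripping.
5. Try both chelators on spare aliquots before committing a batch, because other labs report mixed outcomes.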